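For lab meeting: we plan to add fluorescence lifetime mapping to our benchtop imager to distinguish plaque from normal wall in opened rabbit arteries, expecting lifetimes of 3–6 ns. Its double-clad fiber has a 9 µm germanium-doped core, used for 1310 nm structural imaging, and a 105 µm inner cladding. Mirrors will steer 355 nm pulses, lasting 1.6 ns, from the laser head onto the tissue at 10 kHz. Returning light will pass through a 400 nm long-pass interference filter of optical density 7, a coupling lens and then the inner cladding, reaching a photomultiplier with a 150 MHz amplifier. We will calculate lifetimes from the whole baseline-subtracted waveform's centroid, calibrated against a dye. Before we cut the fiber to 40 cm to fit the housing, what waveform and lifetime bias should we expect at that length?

We would expect one smooth pulse with a decaying tail, but let's see whether the fiber could add something that passes for a lifetime.

Germanium-doped silica can luminesce under ultraviolet light. However, our excitation travels by mirrors, and the filter cuts backscattered 355 nm light ten-million-fold before it reaches the fiber. Interference filters can leak at steep angles, but those rays couple poorly into the inner cladding. Core luminescence should therefore be negligible.

Could a short fiber hide an echo inside the decay? With a group index near 1.5, the round trip takes 2 × 0.4 m × 1.5 / (0.3 m/ns) = 4 ns, right in our range. But two end reflections of about 4% give a relative amplitude of 0.04 × 0.04 = 0.0016, moving the centroid by only 0.0016 × 4 ns ≈ 0.006 ns.

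Modal dispersion won't blur away the contrast either. Assuming a numerical aperture of 0.25, the spread is about 0.4 × 0.25² / (2 × 1.5 × 0.3) ≈ 0.03 ns. Spectral differences between dye and tissue should contribute only tens of picoseconds of delay, and shortening the fiber reduces both effects.

The laser and electronics dominate the broadening. Our amplifier's rise time is about 0.35 / 150 MHz ≈ 2.3 ns, alongside the 1.6 ns pulse and the photomultiplier response. Centroids add under convolution, though, so with linear detection and the whole tail included, subtracting the dye's centroid and adding its known lifetime cancels the instrument's contribution. We are left with the tissue's intensity-weighted mean lifetime.

That cancellation does require the same fiber length. Every 10 cm removed advances the signal by 0.1 × 1.5 / 0.3 = 0.5 ns, which an earlier calibration would misread as a shorter lifetime.

So we can cut to 40 cm and run our planned dye calibration afterwards. We should see a single pulse rising over roughly 2–3 ns, with a 3–6 ns decay constant and no visible echo. We can be quite confident that the fiber's lifetime bias will be below 0.1 ns.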